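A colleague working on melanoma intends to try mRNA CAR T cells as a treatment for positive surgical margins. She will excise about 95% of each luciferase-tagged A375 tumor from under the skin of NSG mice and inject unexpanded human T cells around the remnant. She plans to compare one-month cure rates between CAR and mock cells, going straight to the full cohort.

She should first find out what the mock cells do alone. With subcutaneous U87-derived glioblastoma in NSG mice, the same surgery and route let unexpanded T cells lacking a CAR clear most or all tumors, so one-month remission can barely register CAR benefit. This isn't established for melanoma lines, and coculture cannot settle it, because the effect goes unseen there.

The check is to randomize mice with matched remnants to saline or mock cells, using her intended donor, preparation and dose, and image for the whole month. If both groups regrow alike, her endpoint stands.

Frequent clearance with mock cells but not saline means CAR-independent activity is affecting it. She should then try the glioblastoma approach: activate and expand all cells for about five days, add mRNA the day before injection, and dose at surgery and on day 5. Expanded controls still clear about half of U87-derived tumors, so she should compare log bioluminescence with same-donor mock cells over days 2–8, continuing afterward to see whether that timing suits her CAR. Run the pilot before committing the cohort.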